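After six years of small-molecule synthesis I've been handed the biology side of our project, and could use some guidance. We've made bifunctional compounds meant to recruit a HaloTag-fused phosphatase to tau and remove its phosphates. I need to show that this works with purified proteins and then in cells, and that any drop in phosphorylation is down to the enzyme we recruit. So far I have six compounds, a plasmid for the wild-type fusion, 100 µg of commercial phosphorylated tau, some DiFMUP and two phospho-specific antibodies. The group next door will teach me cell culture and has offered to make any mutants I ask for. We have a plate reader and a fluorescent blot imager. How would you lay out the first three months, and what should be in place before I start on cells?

I'd spend six weeks on purified proteins while learning cell culture. Request a catalytically dead fusion and a HaloTag mutant that cannot react with chloroalkanes now. Buy a total tau antibody from a different host species, and make a compound analogue that cannot bind tau.

- In weeks 1 to 3, purify the fusions and check activity with DiFMUP, avoiding phosphate buffers. Confirm compound attachment by blocking of fluorescent HaloTag ligand labelling. Aliquot the tau and find the blot's linear range, starting around 10 to 50 ng per lane.
- In weeks 4 to 6, compare compounds by phospho/total tau time courses, using about 100 nM tau and enzyme dilute enough to do little alone. Titrate widely, since excess compound can suppress recruitment.
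- In weeks 7 to 12, coexpress tau and fusion in HEK293 cells. Test your best two compounds at 0.01 to 10 µM for 2 to 24 hours, checking viability and HaloTag occupancy.

Before starting cells, have mammalian expression constructs and three independent runs showing compound-dependent acceleration. The effect should disappear with either mutant, the nonbinding analogue or excess free tau ligand. A mutant that looks dead on DiFMUP may still act on a protein, so check that yours leaves phospho/total tau at the no-enzyme level after a long incubation with compound. If it doesn't, request a different catalytic mutation. Repeat those controls in cells, where the dead fusion at matched expression is your best evidence that the recruited enzyme is responsible.

First of all, check that both antibodies recognise your commercial tau, since its sites depend on the kinase used.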